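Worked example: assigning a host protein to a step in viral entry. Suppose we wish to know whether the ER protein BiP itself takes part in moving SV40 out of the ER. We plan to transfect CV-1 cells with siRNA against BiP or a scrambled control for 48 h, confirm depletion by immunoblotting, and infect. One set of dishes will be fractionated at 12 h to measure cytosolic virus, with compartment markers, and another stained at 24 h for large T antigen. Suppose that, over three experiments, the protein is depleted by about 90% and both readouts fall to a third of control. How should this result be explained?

Imagine that you conclude BiP moves the virus, and this proves wrong despite a clean blot and clean fractions. The unseen step would be the 48 hours before infection. BiP is a principal ER chaperone, restrains PERK, IRE1 and ATF6, and helps gate the translocon. Losing 90% of it makes a substantial unfolded protein response very likely, and the scrambled control experiences none of that.

Could this produce a threefold fall? It readily could. Misfolded proteins can occupy the degradation machinery that SV40 borrows, the other chaperone levels shift, and reduced translation can lower T antigen. Translation alone would not readily explain less cytosolic virus, but altered trafficking or ER export would lower both readouts together, so their agreement doesn't establish specificity. Even siRNA-resistant rescue would relieve the stress as it restored BiP.

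The result shows that BiP depletion impairs infection at or before cytosolic arrival. A direct role is plausible, but this experiment cannot separate it from general ER dysfunction. Measure XBP1 splicing, CHOP, viability and viral arrival in the ER, and test whether comparable stress with BiP present reproduces the block. Assigning BiP to this step would need evidence such as BiP binding to ER-localized virus, together with an acute or partial perturbation that blocks exit without appreciable stress.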